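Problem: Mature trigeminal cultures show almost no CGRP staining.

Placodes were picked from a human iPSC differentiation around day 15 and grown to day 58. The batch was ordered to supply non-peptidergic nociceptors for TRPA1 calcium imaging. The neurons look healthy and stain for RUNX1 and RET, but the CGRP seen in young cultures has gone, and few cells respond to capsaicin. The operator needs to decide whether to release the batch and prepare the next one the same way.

Marking this batch as failed would throw away the very neurons that were ordered. Persistent RUNX1 and RET without CGRP is the expected profile of non-peptidergic nociceptors.

Loss of CGRP is a fault when an experiment needs peptidergic neurons, as a CGRP release assay does. The flat cells around the placodes appear to maintain that fate, and picking leaves them behind. Such work calls for lifting the whole dish with Accutase and replating at 200,000 cells/cm² on Matrigel with forskolin. This order, however, is for non-peptidergic cells, so picking was the right preparation.

Proceed with the ordinary checks:

1. Confirm that the RUNX1 and RET signals lie in cells carrying a neuronal marker. Base the identification on the mature cultures, since young cells of either fate can stain for CGRP and TRPV1.
2. Accept the weak capsaicin response. Neurons from picked placodes generally need 25 µM, and even then you should expect only about one in five to respond.
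3. Load a spare well with calcium indicator and record a baseline, followed by a vehicle addition.
4. Apply the TRPA1 agonist, then finish with high potassium to identify excitable neurons.
5. Divide the number of neurons responding to the agonist by the number of excitable neurons. Plan on somewhat under half responding, and image enough fields to allow for that. This expectation rests on limited evidence, so use the spare well to establish the figure for your own line.
6. Release the batch if the agonist response is clearly distinguishable from vehicle, and record the absent CGRP as consistent with the requested cell type.

For the next batch, pick the placodes as before. Carrying over the surrounding cells would steer the neurons toward a fate that this experiment does not want.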